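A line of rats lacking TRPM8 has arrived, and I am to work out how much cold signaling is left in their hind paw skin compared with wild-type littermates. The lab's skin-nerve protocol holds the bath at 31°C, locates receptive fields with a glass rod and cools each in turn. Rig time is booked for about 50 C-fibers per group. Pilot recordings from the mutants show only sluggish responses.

Those sluggish fibers may not be the strongest survivors. A class unseen in n units can still account for about 3/n of the population, so 50 units leave room for 6%. Even touch-sensitive fibers can be missed through rarity alone, and if they fire hard I will understate what remains.

I therefore need two searches in both genotypes. The rod sample stays, and it alone supplies the percentage of responders. Separately, I will listen to fine filaments while moving a 1 cm³ ice cube just above the corium, never touching it. Wherever brisk firing starts at once and fades on withdrawal, I will ring the spot, confirm one unit, rewarm it, cool to about 7°C over 60 seconds and test mechanical sensitivity.

Both searches must start from 33–35°C, because our 31°C bath could obscure fibers with thresholds near that temperature. I will budget at least 100 mutant filaments, log the negatives and search the littermates comparably.

I don't know that rats retain such a class. Plotting spike counts, peak rates and thresholds separately for each search will help me check.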